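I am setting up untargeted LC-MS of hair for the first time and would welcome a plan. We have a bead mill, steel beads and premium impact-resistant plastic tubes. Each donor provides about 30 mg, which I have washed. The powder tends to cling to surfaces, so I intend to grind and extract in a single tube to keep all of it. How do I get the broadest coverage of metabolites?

Move the powder to a clean, tared tube while it is still dry, and weigh what arrives before adding solvent. Steel beads score even premium plastic, and solvent then draws out contaminants that can suppress your metabolites. You can correct for lost powder by dividing each intensity by the transferred mass, whereas filtering cannot restore a lost signal. Leave the beads and clinging residue behind, without scraping or rinsing.

For the milling itself, use washed, dry tubes and beads. Vacuum-dry the hair to constant mass, which takes about five hours, and grind short pieces with three beads for roughly 30 seconds.

Give the weighed powder an hour of ice-bath sonication in 1 mL of methanol. Centrifuge, evaporate a fixed portion under vacuum without heat, and reconstitute in 100 µL of 1:1 acetonitrile and water. Keep features reaching at least three times their level in milled, mock-transferred blanks, and watch samples for polymer series.

This advice rests on little formal evidence, so also extract some blanks directly in milled tubes and see how much feature counts and total signal rise.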